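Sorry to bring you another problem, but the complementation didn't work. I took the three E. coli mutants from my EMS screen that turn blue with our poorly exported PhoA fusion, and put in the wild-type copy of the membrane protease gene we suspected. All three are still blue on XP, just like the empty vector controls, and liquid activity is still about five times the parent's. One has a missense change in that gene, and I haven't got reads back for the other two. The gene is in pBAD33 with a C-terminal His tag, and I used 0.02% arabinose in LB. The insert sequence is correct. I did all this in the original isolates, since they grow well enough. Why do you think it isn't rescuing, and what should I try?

My best bet is that the causal mutation is in another gene. EMS leaves many changes per genome, so one missense change could easily be a passenger. Good candidates are prl alleles, especially in secY, which let Sec export proteins with poor or missing signal peptides. However, you haven't yet shown that your plasmid makes working protease.

That is the next likeliest problem, and would also explain all three failing together. A C-terminal tag can inactivate a membrane protein, and pBAD33 supplies no ribosome binding site, so check today that you included one. An Ara+ strain will also consume 0.02% arabinose. Try an untagged copy with a good ribosome binding site at 0.002 to 0.2% arabinose, or use its native promoter on a low-copy plasmid. Less likely, the allele is dominant negative, which you can test by expressing it in the parent.

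The most decisive experiment is P1 transduction. Use a nearby Keio kanamycin marker to bring the wild-type region into each mutant, and score about 50 transductants on XP. If some regain the parental color, the cause is linked. If all stay blue, including ones with the missense change repaired, it lies elsewhere. Run the same cross with a marker near secY alongside. If the protease gene is nonessential, also delete it in the parent. A blue deletion strain gives you a proper test of your plasmid.

If the fusion is plasmid-borne, move it from each mutant into the clean parent, since improved export signals also give blue colonies. Failing that, sequence all three genomes plus the parent and look for shared genes, particularly prl alleles of secY, secE and secA.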